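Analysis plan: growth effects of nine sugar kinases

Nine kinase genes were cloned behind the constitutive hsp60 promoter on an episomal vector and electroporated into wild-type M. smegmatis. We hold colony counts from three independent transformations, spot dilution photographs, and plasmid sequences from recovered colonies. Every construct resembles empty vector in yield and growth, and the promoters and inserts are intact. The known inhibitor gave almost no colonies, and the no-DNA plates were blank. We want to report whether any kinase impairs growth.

A protein inhibits growth only above some threshold amount, so a negative result depends on how freely its gene was expressed. This causes trouble when a promoter is held off by TetR and switched on with anhydrotetracycline. Induction may leave some repression in place, and those constructs also need to be transformed into cells lacking TetR.

Our kinases are driven by hsp60 in a wild-type host. They were expressed from the time the plasmids became established, and there is no TetR to remove. We will therefore analyze the existing data in the ordinary way.

For each transformation, we will divide the construct's colonies per microgram by the empty vector's and report all three ratios. A reproducible value below about 0.01 will count as inhibition, with that provisional boundary checked against replicate variation. Spots will be compared with empty vector at matching dilutions.

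Kinases with normal yields and growth will be reported as non-inhibitory at the expression achieved. That wording allows for proteins that accumulate poorly even from an active promoter. No additional host strain is required.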